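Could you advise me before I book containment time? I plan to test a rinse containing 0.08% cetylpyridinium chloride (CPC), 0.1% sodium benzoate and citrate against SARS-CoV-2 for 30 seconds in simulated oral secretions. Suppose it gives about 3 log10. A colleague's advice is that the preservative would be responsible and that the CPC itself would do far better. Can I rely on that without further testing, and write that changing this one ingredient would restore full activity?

You can rely on benzoate weakening CPC in this assay, but you need a test before promising full recovery. Under your conditions, 0.07% CPC by itself removes more than 5 log10 of infectivity, while a rinse like yours removes about 3. Benzoate is enough to reduce killing even with pH adjusted. Whether it produces that entire gap is unsettled, and your proposed sentence depends on exactly that point.

Book time for the following work.

1. Prepare 0.08% CPC with no excipients. This is the essential arm, because it measures your active's potency, which the rinse can understate a hundredfold or more in surviving virus.
2. Prepare the same CPC with 0.1% sodium benzoate. This measures the preservative's cost at your concentration.
3. Make separate CPC solutions with citrate and any other suspect ingredient, each at its level in the rinse. Expect no detectable loss from citrate.
4. Include the complete rinse, plus a batch lacking only benzoate, since that is the change you want to recommend.
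5. Match pH and soil load, expose everything for 30 seconds, and use your normal neutralization and cytotoxicity controls.
6. Calculate log10(control titer / treated titer) for each arm. If CPC reaches the detection limit both with and without an ingredient, dilute both solutions equally or shorten both exposures before clearing that ingredient.

If the benzoate-free batch matches plain CPC within the measurable range, you can claim full recovery in vitro. If it still lags, something else in the formulation contributes, and the separate additions are where to look. Keep the claim to the laboratory test, as benzoate's role in patients has not been established.

For now, write that benzoate reduces CPC's activity against SARS-CoV-2 in vitro, and run these arms to put a number on the recovery.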